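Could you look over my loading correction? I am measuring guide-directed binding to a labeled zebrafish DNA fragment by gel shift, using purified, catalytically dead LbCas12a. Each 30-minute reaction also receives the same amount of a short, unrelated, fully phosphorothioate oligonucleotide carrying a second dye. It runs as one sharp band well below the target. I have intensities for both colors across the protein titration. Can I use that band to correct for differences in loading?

Most people would divide each target band by its lane's standard, and that is right here. Phosphorothioate and 2′-O-methyl standards become unreliable when activated LbCas12a cuts them, which is when locked nucleic acid at every position is worth ordering. Your protein is catalytically dead, so target binding cannot trigger that cleavage.

Keep your standard. Subtract local background, divide by the standard's intensity, and fit the binding curve as usual. Reports on these chemistries' durability vary between labs, so confirm on your existing gel that the standard looks alike at the lowest and highest protein concentrations.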